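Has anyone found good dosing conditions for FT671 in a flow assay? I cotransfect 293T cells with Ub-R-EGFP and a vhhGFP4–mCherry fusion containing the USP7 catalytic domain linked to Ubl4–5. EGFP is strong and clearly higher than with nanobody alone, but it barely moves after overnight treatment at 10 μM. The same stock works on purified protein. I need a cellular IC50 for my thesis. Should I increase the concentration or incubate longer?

Your dose is already ample, as FT671 should act in the nanomolar range. The likely trouble is how firmly vhhGFP4 holds the reporter. That fusion keeps EGFP from being degraded even when USP7 does no chemistry, so fully inhibited cells stay bright. You can check by mutating the catalytic cysteine. Expect the dead fusion to sit near your active one and above nanobody alone.

Fix it by introducing R35Q into vhhGFP4, at the arginine directly before the conserved tryptophan of framework 2. The weakened nanobody still recruits USP7, but rescue now requires enzyme activity. You will need roughly twice the expression for comparable rescue, which is a small price.

Make active and dead versions and overlay their EGFP-versus-mCherry curves. They should be far apart. If the dead version remains high, use E103Q in place of R35Q, as having both defeats recruitment. Then establish stable pools, apply a dilution series for 16–24 hours, normalize EGFP to untreated cells, and fit your IC50. Run tethered USP28 in parallel to catch nonspecific effects.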